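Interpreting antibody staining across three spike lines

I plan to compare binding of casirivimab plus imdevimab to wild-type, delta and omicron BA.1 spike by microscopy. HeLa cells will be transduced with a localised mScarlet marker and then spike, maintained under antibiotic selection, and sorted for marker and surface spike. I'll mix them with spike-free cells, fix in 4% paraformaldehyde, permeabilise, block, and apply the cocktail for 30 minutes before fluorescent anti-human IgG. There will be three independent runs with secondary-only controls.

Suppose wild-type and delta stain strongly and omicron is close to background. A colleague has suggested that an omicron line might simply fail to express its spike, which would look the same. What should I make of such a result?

My colleague is right that a cell without spike and a cell with unrecognised spike would look alike in this stain, so I need to ask what independent evidence of expression there is. The mScarlet marker alone wouldn't do, since it is introduced separately. However, these lines are also sorted for surface spike. An omicron line that never expressed it would have yielded no positive population to collect, and sorting it successfully shows that the protein was made and reached the surface.

Could expression have faded afterwards? Transgenes can be silenced, and the lines may differ somewhat in abundance. But to turn strong staining into background, the omicron line would need to lose nearly all its spike in most cells, despite sorting and continued selection. Permeabilisation also exposes intracellular spike, so poorer trafficking wouldn't hide it. I could believe a difference of roughly two- or threefold, but that would leave clearly visible staining.

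I also wonder whether fixation could damage the epitopes. Wild-type and delta receive the same paraformaldehyde and stain strongly, so the procedure preserves binding, and an effect confined to omicron is unlikely. There is a much more direct explanation. BA.1 carries substitutions in both antibodies' binding sites, including K417N, E484A and Q493R for casirivimab, and N440K and G446S for imdevimab. Delta remains well recognised by the cocktail.

I would therefore read the result as greatly reduced binding of casirivimab plus imdevimab to BA.1 spike, with binding to wild-type and delta retained, as expected from antibody escape. The surface-spike sort answers the colleague's objection, so I would show those plots beside the images. A parallel stain with an antibody against a conserved S2 epitope would document expression on the day, but the interpretation is sound as it stands.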